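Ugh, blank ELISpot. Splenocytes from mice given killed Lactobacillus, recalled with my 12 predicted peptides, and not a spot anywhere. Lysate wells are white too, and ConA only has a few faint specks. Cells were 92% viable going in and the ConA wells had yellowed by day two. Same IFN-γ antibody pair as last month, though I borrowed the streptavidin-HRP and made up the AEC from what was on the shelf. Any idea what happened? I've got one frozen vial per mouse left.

My bet is failed development, since even ConA barely registered despite viable cells and yellowing medium. In order, I'd suspect:

1. The AEC had missing or stale peroxide, or the wrong buffer. Buy ready-made substrate, or remake it in 0.1 M acetate, pH 5.0, adding fresh peroxide to 0.015% just before use.
2. The borrowed HRP was dead, overdiluted or exposed to azide. Replace it and use azide-free buffers.

Add a little conjugate to your AEC and to TMB. Color only in TMB implicates the AEC, while none in either implicates the HRP. If both react, check your biotinylated antibody step.

Keep the plate, because washing and repeating detection with good reagents sometimes rescues spots. Don't thaw your last vials until spare splenocytes give a strong ConA response.

If only the peptides then stay blank, their T cells may be too rare. Immunize new mice with the peptides to expand them, and recall separately with peptides and killed bacteria.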